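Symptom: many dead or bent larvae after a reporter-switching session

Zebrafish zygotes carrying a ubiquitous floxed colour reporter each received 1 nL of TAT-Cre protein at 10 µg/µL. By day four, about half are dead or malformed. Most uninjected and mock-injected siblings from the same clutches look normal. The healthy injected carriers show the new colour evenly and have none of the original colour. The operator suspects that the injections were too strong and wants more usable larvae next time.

This pattern arises when embryos receive enough recombinase to convert every tissue and also enough to disturb development. Healthy mock-injected siblings make needle damage or poor eggs unlikely explanations.

With Cre protein, the more common mistake is to give too little. Amounts of 50–100 pg borrowed from mRNA work leave larvae healthy but unswitched, and 0.5 ng leaves most of them mosaic. Here, however, 1 nL at 10 µg/µL delivered 10 ng, and conversion is complete. The operator's reading is right, and the ordinary remedy of lowering the dose applies.

Dilute the protein tenfold in ultrapure water on ice on the morning of use, and inject 1 nL into the cell. At this 1 ng dose, expect health close to that of controls, with about two thirds of carriers both normal and fully switched. Check both colours again at four days, because a few mosaics will need sorting out. The point at which harm begins between 1 and 10 ng is unknown, so retain both controls if you try an intermediate dose.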